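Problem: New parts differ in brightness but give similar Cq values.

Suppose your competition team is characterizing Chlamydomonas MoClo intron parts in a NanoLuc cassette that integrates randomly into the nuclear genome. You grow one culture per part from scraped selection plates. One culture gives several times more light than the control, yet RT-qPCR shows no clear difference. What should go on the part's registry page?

Likely explanation: Scraped plates often contain mostly non-expressing clones, and such cultures can give flat RT-qPCR results despite real differences between parts. Your readings do not yet show that the part acts on translation.

Check: Pick 160 random colonies per part, including the control, into 200 µL TAP each. After three days, add 50 µL Nano-Glo to 50 µL culture and compare with the untransformed strain. Count the positives, since success differs between labs and you could get anything from almost none to about four in five.

Remedy:

1. Score each clone as its luminescence minus the untransformed signal, divided by chlorophyll fluorescence (excitation 440 nm, emission 680 nm).
2. Grow up the five highest per part and verify their activity. If you need more positives, extend every screen by the same amount.
3. Combine them in equal cell numbers and make DNase-treated RNA from about 3 × 10^7 cells.
4. Repeat the RT-qPCR, requiring clear separation from untransformed and no-reverse-transcriptase controls.
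5. Subtract GBLP Cq from NanoLuc Cq, then subtract the control cassette's value to get ΔΔCq.

Enter 2^(−ΔΔCq) on the page as the fold change among top expressers, and give the fraction of positive colonies its own line.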